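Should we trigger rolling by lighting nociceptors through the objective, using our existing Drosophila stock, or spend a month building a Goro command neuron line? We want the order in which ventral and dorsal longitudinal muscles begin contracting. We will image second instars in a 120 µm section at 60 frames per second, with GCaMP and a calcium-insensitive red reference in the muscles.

Movement can masquerade as a calcium signal, but your red reference lets you correct for that.

A subtler issue arises whenever you stimulate and look from one direction, because an oriented response may keep one stage out of sight. Larvae roll toward nociceptive input, so about four in five of your rolls should show the facing muscles contracting, probably through stronger activation of the nearer nociceptors. That is costly for anyone who needs relaxation, and Goro activation, which gives both views, would help them.

You want onsets, which are read from contracting views, and this trigger suits that job. Keep your stock and illuminate through the objective. Mark each onset where the muscle both brightens and shortens.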